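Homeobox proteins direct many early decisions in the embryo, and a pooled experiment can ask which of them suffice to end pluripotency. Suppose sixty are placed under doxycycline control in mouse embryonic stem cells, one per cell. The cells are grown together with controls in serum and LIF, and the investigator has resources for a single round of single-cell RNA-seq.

The harvest belongs at about 24 hours after induction. Although LIF opposes differentiation, powerful factors transform gene expression within 12–24 hours. Their cells then cycle more slowly and die more frequently, while undifferentiated neighbors continue to multiply. Falling behind by one doubling each day means an eightfold relative loss in three days, so a longer induction can leave the best factors with too few cells to score. Evidence for this window is limited, and it should be confirmed by following markers, cell numbers, and death for a few factors induced individually.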